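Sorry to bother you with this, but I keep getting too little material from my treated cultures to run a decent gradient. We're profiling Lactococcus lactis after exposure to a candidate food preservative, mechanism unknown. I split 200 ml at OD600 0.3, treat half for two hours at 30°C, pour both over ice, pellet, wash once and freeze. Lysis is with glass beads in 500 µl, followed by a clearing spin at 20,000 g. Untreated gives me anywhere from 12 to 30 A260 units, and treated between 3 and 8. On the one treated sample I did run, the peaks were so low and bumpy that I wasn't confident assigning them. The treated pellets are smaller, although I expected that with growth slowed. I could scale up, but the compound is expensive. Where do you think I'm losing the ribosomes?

My best bet is that you're mostly harvesting fewer cells. In two hours the control could double twice or more while the treated culture stalls, enough to explain your fourfold gap. Divide each A260 yield by harvest OD600 times volume. If the results are similar, there is no extra loss with treatment.

Next I'd suspect uneven lysis, since even your controls vary 2.5-fold. Use 0.1 mm beads for four to six 30 second bursts, cooling between them. Beat the clearing spin pellet again in fresh buffer, and if that releases much more A260, breakage was incomplete.

The preservative could also make cells leaky or trigger ribosome breakdown. Falling OD or RNA in the wash suggests leakage, so skip the wash. For breakdown, extract RNA directly from a few ml of culture. Low or degraded rRNA per OD calls for a shorter or milder exposure.

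Next time, I'd keep the volume, treat for 30 minutes, and harvest a control at matching OD. Lyse in 250 µl with proportionally fewer beads and 10 to 15 mM magnesium, then puncture the tube and spin the lysate into another to recover what the beads trap. Five A260 units should suffice on an SW 41 size gradient, so load that much of each. If both are bumpy, check the gradients and detector before buying more compound.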